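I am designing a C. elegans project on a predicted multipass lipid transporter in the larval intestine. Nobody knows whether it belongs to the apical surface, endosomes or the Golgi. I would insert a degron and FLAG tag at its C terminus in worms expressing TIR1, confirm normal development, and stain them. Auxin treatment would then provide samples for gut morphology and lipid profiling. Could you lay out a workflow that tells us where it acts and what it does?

Plan on two alleles, because normal development won't tell you that the fusion is in the right place. A putative Toxoplasma transporter carrying mAID-3HA appears misplaced in normally growing cells, although small tags at the same terminus are tolerated. That is one protein, the cause is unresolved, and it isn't established whether worm proteins do likewise. With no independent location for yours, check directly.

1. Make a separate knock-in with only a small epitope at the C terminus.

2. Stain these worms beside degron worms that have had no auxin, using markers for your candidate compartments. Match larval stages so that a developmental change isn't mistaken for a difference between alleles. Add a long exposure, since a bright pool in one place can distract from a faint one at the destination.

3. Compare the patterns. Agreement means there is no sign of a shift specific to the degron, though a shared artefact remains possible. Disagreement provisionally favors the small epitope, particularly if depletion damages the compartment it marks. It too is a tagged protein, so try another tag position if you remain unsure.

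4. Validate depletion on its own merits. Look for normal growth and anatomy without auxin, efficient degradation with it, rescue by a degron-free copy, and a matching phenotype from an independent knockdown. A fusion that looks misplaced can pass all of these.

5. Profile lipids in four groups: parental and degron worms, each with and without auxin. Comparing untreated degron worms only with treated parents would mix strain effects with auxin effects.

If the alleles agree, work with their shared location. If they don't, take the working location from the small-epitope worms and use the degron worms for morphology and lipids once step 4 is satisfied.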